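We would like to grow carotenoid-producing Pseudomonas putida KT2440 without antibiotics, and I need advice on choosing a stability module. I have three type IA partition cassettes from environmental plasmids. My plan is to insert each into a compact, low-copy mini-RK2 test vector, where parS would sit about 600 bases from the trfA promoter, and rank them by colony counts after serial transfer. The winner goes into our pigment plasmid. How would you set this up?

Those 600 bases put trfA well within reach of ParB, which can spread several kilobases from parS and silence genes along the way. Your best cassette could rank last because it interferes with replication. A terminator offers no protection, and extra spacing is a gamble.

Begin by passaging the empty vector in KT2440 to see whether it is lost quickly. Should it persist, use a weaker trfA promoter repressed by RK2 KorA and KorB, with no IncC.

Next, give the vector two cloning sites between a pair of symmetric, high-affinity lac operators. Insert each entire operon, with its promoter, accessory genes and parS, between those sites. Leave the origin, trfA, resistance gene and a xylE reporter outside the pair.

Most importantly, add lacIq to the backbone. LacI sitting on the operators is what should stop ParB, and KT2440 has no lac repressor of its own. Even in E. coli, operators without extra repressor can leave a working cassette looking like an empty vector. Keep IPTG and other lac inducers out of the medium. If a cassette must be induced with IPTG, titrate to the lowest useful level.

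For the ranking, make versions with and without lacIq of every cassette construct and of the empty vector. Carry three independent cultures of each through 40 generations without antibiotic, plating on nonselective agar at generations 0, 20 and 40. Retention is the number of plasmid-bearing colonies over the total. Check the xylE scores against replica plates, and use qPCR to look for changes in copy number. Rank the lacIq versions against the lacIq empty vector. A benefit seen only with lacIq suggests that spreading had concealed it.

The evidence for this barrier is slim, indirect and from E. coli. Your controls will show whether it helps in P. putida, so finish them before rebuilding the pigment plasmid.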